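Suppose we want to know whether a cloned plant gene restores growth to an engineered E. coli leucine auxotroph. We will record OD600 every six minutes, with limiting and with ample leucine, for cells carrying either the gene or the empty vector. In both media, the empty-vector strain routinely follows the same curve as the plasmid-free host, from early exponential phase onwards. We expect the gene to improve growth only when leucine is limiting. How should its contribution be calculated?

Each growth curve records the biomass that cells make, less what they lose through lysis, and a plasmid can affect both. At a chosen time, call the density of the plasmid-free host H. The empty-vector culture reaches E = H − P, where P is the vector's penalty.

Assume, for bookkeeping, that an insert's effects add together. It supplies a functional benefit F and relieves an amount R of the penalty, with R between zero and P. The candidate then reaches C = H − P + R + F, so C − E = F + R.

The usual subtraction therefore misleads when R is appreciable. That happens in the prophage-carrying mutant GR536, where empty pBAD30 promotes early lysis and even an irrelevant insert can lessen it. Separating F from R then calls for plasmid-free and unrelated-insert controls.

Here the empty-vector and plasmid-free curves coincide, including the early phase where such lysis would show. P is effectively zero, leaving nothing to relieve, and C − E = F. Keep the empty vector as the baseline, and read a gain confined to limiting leucine as complementation.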